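When you score fine denticles on blade-shaped sacoglossan teeth, don't assume that one tooth represents the radula. In Elysia aowthai, a member of the E. japonica species complex, a single radula can show both smooth and finely denticulate cutting edges under scanning electron microscopy (SEM). An older tooth in the descending limb can carry denticles while the active tooth looks smooth, although this pattern rests on very little material and its frequency is unknown. Examining only the active tooth and dismissing the descending limb as worn can therefore give a false score of smooth.

Denticles are also reported to occur irregularly among the teeth, and older teeth sometimes appear smoother, so don't count on any one position, even the unused ascending teeth. These fine denticles are hard or impossible to see by light microscopy.

The cause of the variation is unknown. Denticles might wear away with use, though simple smoothing with age does not fit an older tooth keeping them when the active one has none. Alternatively, teeth might form differently. Viewing angle, debris or preparation damage could also make an edge merely look smooth.

Whatever the cause, compare teeth within the radula:

1. Use SEM. Dried, gold-coated radulae viewed at 15 kV work. Take an overview image so that you can record positions relative to the active tooth.
2. Compare the cutting edge of the active tooth with those of descending teeth.
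3. If both states occur, report and illustrate both, with their positions.
4. If these teeth all look smooth, view every clean, intact edge that you can see in both limbs before calling the radula smooth, and state your coverage. One clearly denticulate tooth shows that the animal makes denticles, but a few smooth teeth cannot show that it doesn't.

Whether mixed radulae occur in other Elysia, in other populations or on other diets isn't established, so check there too. The coarse denticles of Plakobranchus noctisstellatus appear regular, but on too little evidence to rule out variation.

Treat a description of smooth teeth as unconfirmed if it rests on light microscopy or one tooth. In the E. japonica complex, and wherever else denticulation varies within an animal, do not separate species on it alone. Compare tooth tips, pericardium, dorsal sinuses and DNA as well.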